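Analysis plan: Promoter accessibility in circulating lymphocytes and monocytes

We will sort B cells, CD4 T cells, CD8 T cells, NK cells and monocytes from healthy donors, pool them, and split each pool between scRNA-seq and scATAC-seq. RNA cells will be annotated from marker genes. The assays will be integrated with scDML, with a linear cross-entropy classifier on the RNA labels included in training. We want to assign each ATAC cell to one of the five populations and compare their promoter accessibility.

The classifier loss will stay in. It is a poor default for most deep-learning integrations, where it gives no clear improvement in ATAC labels, and it reduces accuracy in GLUE. Our integration uses scDML, however, which gains substantially from this supervision.

The other usual concern is that the loss makes about half of methods more certain of their wrong answers on cell types found only in the ATAC data. Both of our assays draw on the same sorted pool, so every ATAC population has a counterpart in the reference.

We will train scDML on both assays with its own objective plus the cross-entropy term, calculated on RNA cells alone. Each ATAC cell will then receive the most frequent label among its 30 nearest RNA cells in the embedding. As routine quality control, we will inspect accessibility at lineage markers before summing fragments by donor and population.

Supervised scDML suits this design, and the promoter comparison will proceed on its labels as planned.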